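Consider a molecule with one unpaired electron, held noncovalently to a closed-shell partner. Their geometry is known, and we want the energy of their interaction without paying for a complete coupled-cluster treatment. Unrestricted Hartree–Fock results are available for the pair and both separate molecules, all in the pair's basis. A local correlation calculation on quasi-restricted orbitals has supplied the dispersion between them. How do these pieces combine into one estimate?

Two different determinants are present here, and only one term requires the restricted one. Start from

ΔE = ΔE_ref + E_disp + ΔE_nondispersive + ΔE_triples.

HFLD drops the final two terms because they roughly cancel. E_disp needs restricted orbitals but is almost insensitive to which are used, so ΔE_ref can be chosen independently for accuracy. Unrestricted Hartree–Fock (UHF) is more accurate for aromatic radical cation–water complexes and comparable on average elsewhere. With quasi-restricted orbitals (QROs) retained for dispersion, this gives

ΔE ≈ E_UHF(pair) − E_UHF(radical) − E_UHF(partner) + E_disp(QRO).

Insisting on one spin-pure determinant throughout discards spin polarization, which may explain UHF's advantage, although that is unproven. The formula contains no MP2 term, and UHF's failures there do not carry over.

Now inspect ⟨S²⟩ for the pair and the radical. If either departs strongly from 0.75, with 0.2 as a tentative warning, also evaluate QRO and restricted open-shell totals. Check a representative case against DLPNO-CCSD(T). If its local energy decomposition shows large nondispersive correlation, the assumed cancellation fails, and you should use that full method.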